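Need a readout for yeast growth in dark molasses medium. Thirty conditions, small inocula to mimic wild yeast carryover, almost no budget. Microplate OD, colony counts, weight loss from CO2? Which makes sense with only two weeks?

I would use CO2 weight loss. It costs almost nothing, ignores color and sediment, and handles thirty conditions easily. It measures fermentation and only registers once cells are plentiful, so small inocula appear mainly as a longer delay. Dark molasses uses up much of a reader's OD range, and small inocula in unshaken wells tend to form separate microcolonies that make replicate readings disagree. Colony counts throughout would take hundreds of plates.

1. Put 50 mL of sterilized medium in 100 mL bottles with airlocks, or tight stoppers vented through a needle. At 10% fermentable sugar, expect a little over 2 g of total loss, so a balance reading to 0.01 g is enough.
2. Spend the first three or four days piloting your mildest and harshest conditions to check the timing.
3. Run triplicates, plus several uninoculated bottles to correct for evaporation and reveal contamination. Dilute one counted culture to your expected carryover, or about 1,000 cells per mL if that is unknown, and plate it to confirm the dose.
4. Incubate at process temperature, or 30 °C, in randomized positions. Weigh twice daily for up to seven days, and more often as loss begins. Swirl the same way each time to release dissolved gas, and keep the outsides dry.
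5. Compare time to a fixed loss, such as 0.3 g, along with maximum rate and total loss. The time reflects survival, lag and growth rate together.
6. Plate from the key conditions and any inactive bottles by day 11, leaving three days for colonies. This separates dead cells from ones that grew without much fermentation.

Colony counts should be the main readout if your wild yeast ferments poorly or you care most about early survival. To keep that cheap, spot 10 µL drops of tenfold dilutions, fitting several samples on each plate. If a production strain is also present, weight loss cannot separate the two, so count on selective agar, such as lysine medium for non-Saccharomyces yeasts.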